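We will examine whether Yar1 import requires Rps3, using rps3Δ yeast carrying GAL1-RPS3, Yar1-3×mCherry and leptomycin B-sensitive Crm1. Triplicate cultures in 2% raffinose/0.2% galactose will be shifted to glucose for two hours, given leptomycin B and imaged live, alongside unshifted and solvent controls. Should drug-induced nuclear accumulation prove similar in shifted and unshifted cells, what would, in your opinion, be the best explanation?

I picture the cell as the glucose arrives. Within minutes it represses GAL1-RPS3, and the existing message then decays with a half-life of roughly ten to twenty minutes. Two hours later, Rps3 synthesis should be down to a few percent or less. The cell is slowing as 40S production fails, but it still has ribosomes, energy and working nuclear transport.

My main worry is that it also still contains plenty of Rps3, because ribosomes are stable. But which Rps3 does Yar1 meet? It binds the newly made protein and hands it over for assembly within minutes, and Rps3 in mature ribosomes is not available to it. During the glucose incubation, Crm1 is still working and assembly keeps draining that small free pool. By the time leptomycin B arrives, Yar1 should be largely without its partner. For residual Rps3 to explain the result, a trickle would have to support as much import as full synthesis did. That is unlikely, although a long drug treatment could let slower import reach the same plateau.

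Could Yar1 simply leak in and be trapped? Alone it is small, but with three mCherry units it is roughly 100 kDa, so passive entry should be slow. Any cleaved mCherry would spread through the cell without responding to the drug, so it would not explain drug-induced accumulation.

My best explanation is therefore that Yar1 can enter the nucleus without Rps3, probably through its own import route or another partner, and leaves in a Crm1-dependent way. The two-hour shift should be enough to deplete the relevant pool, even though a total Rps3 blot would still show a strong band. This would not exclude Yar1 normally also travelling with Rps3, and comparing early times after drug addition would show whether Rps3 speeds its entry.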